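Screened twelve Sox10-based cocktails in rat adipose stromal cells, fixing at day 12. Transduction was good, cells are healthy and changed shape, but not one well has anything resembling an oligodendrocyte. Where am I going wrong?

Most likely you fixed too early. Adipose stromal cells change shape within a week, but the first few converted cells take three to four weeks, so even a working cocktail can look blank at day 12. Serum withdrawal alone also alters shape.

Repeat with three or four cocktails, including Sox10, Olig2 and Zfp536 as a benchmark, plus empty vector and Sox10 alone. Sample at weeks four, six and eight, with primary oligodendroglia as a positive control. Rank by small, branched cells positive for myelin-associated glycoprotein (MAG), which appears early in this conversion, checking that the negative controls have few or none. O4 overrates cocktails because Sox10 alone induces it in flat, unconverted cells. Photograph whole wells weekly to catch sparse, refractile, branching colonies.

The next suspect is the medium. Serum inhibits the lineage, so use serum-free N2/B27 medium on laminin, with 10 to 20 ng/ml each of EGF, PDGF-AA and FGF2. Precursors are often just bipolar, so give a sister well a week of 40 ng/ml T3 without growth factors to reveal them.

Finally, good transduction doesn't guarantee sustained coexpression. If you still have the fixed plates, stain for Sox10 and Olig2 now. Plenty of double-positive nuclei points to time or medium, whereas few means fixing delivery or silencing first. Refresh doxycycline every two days if your system needs it.

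If week eight is still blank, run the benchmark in rat embryonic fibroblasts. Success there implicates your stromal cells, so move to an earlier passage or younger donor.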